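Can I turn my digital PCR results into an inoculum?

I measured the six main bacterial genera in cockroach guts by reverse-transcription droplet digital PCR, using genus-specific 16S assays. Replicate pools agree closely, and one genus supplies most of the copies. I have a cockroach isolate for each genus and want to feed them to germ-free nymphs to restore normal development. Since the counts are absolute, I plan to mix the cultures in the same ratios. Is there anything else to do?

Rerun the assays on bead-beaten gut DNA, without reverse transcription. Your present counts measure rRNA molecules, and the number per bacterium changes with taxon and growth state. However precise the instrument is, a ribosome-rich genus can look far more numerous than it is, or displace the true leader. Converting that signal into cells can turn a supportive set of strains into one that gives poorer survival than leaving the host sterile.

Average each genus's relative DNA abundance across pools, then divide by the sum for your six. Grow the isolates individually, adjust them to the same viable density in nutrient-free buffer, and pipette those fractions. Base the overall dose on plate counts of the colony's food.

DNA still counts dead cells and multiple gene copies. Recipe evidence is also sparse, with mixed outcomes between labs, so verify this in your cockroaches. Compare survival and weight with germ-free and natural-community nymphs, treating each container as a replicate. Culture survivors' guts too, since a skewed inoculum can persist. If the nymphs struggle, try less of the dominant member before swapping isolates.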